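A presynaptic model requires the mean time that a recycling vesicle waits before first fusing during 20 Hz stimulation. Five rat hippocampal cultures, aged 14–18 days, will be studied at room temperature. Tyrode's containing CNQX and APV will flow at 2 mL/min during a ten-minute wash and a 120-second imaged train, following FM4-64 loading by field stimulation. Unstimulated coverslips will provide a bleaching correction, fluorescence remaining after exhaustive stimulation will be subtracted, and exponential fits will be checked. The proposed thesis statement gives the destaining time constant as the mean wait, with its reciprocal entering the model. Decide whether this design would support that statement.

The camera records dye leaving boutons, whereas the model needs the time until a vesicle first fuses. Those times agree if a labelled vesicle loses essentially all its dye, promptly, on its first fusion.

Much of the design protects the fluorescence measurement well. CNQX and APV suppress recurrent excitation, so the imposed train should set the firing rate. The ten-minute wash reduces surface staining, unstimulated coverslips account for bleaching, and subtracting the residual signal removes dye that cannot be released. Room temperature limits where the number applies, but does not invalidate it.

Could all of that work, with excellent exponential fits, and the mean wait still be wrong? FM4-64 must leave the membrane and escape before the vesicle is retrieved, and its departure takes time. A vesicle that closes quickly can keep some dye and release it on later fusions. How often this happens at hippocampal synapses is uncertain, since results differ between labs, and nothing here measures it. Perfusion clears escaped dye, but cannot extract it from a resealed vesicle.

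Would the fit expose the problem? Suppose vesicles fuse randomly once every 20 seconds on average and lose half their remaining dye each time. If they become available again quickly, fluorescence falls exponentially with a time constant of 40 seconds. Vesicles that wait 40 seconds and release everything produce the same curve. Exhaustive stimulation eventually empties both, so the background subtraction cannot distinguish them either. Five cultures could agree closely while the model receives half the true rate.

Release may in fact be nearly complete under these conditions, but the proposed statement would be assuming it. Incomplete or delayed escape would tend to make the wait look too long.

The design therefore supports reporting an FM4-64 destaining time constant, but not equating it with the mean wait. For the model, I would measure first fusions using a vesicular pHluorin with bafilomycin under the same 20 Hz conditions. With reacidification blocked, each vesicle brightens on first opening and stays bright, so the rise, normalized to the recycling pool plateau, gives the waiting time distribution and its mean.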